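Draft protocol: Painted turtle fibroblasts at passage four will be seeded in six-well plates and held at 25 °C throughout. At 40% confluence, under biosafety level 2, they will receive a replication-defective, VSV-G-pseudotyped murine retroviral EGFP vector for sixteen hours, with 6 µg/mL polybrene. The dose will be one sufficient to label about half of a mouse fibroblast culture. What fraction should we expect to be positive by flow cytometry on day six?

Comments: The dose is calibrated in the vector's natural thermal range and then applied well below it. Activity measured in warm conditions need not carry over to cool ones, because the reactions behind it depend on temperature.

I would expect considerably fewer than half. In loggerhead fibroblasts, delivery is poor at 26 °C and improves with an overnight stay at 37 °C, probably owing to the needs of the vector's enzymes. For painted turtles this is only a suspicion, but you risk recording an incubator effect as a species difference.

The temperature for those sixteen hours should be selected independently of the one used for maintenance. Neither the gain nor the safety of warming can be assumed in your species, so begin with a pilot:

1. Infect replicate wells at 25, 30 and 37 °C, with identical batch, dose and exposure.
2. Alongside each set, keep vector-free wells with and without polybrene.
3. After sixteen hours, give 2 mL of fresh medium and bring all plates to 25 °C.
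4. Measure fluorescence and survival on days three and six.
5. Use the temperature that leaves the most viable, dividing, positive cells, trying a shorter exposure if warmth causes damage.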